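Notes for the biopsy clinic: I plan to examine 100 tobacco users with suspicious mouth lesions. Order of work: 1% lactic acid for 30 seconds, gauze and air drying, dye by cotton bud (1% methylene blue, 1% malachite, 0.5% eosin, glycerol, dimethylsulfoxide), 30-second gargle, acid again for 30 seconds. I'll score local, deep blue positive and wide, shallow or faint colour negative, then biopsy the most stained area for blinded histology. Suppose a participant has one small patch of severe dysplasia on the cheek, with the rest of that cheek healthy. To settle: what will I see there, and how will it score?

I should see one small, deep blue patch against pink or at most faintly tinted cheek. It will score positive, and that is where I will take the biopsy.

Severely dysplastic epithelium has crowded, enlarged nuclei rich in nucleic acid, which binds the cationic methylene blue. Its looser cell junctions also let the dye penetrate, so the colour survives rinsing.

Could the healthy cheek hold enough dye to confuse the reading? It would have to stay deep blue in a confined area after both the gargle and the second acid rinse. Normal mouths do trap dye among the tongue papillae, in plaque and along the gum margins, but intact cheek lining is smooth and offers little to hold it. The first rinse and drying clear saliva and debris, and the last rinse removes loosely bound dye. Any remaining film should be wide and faint, which my rule already scores negative.

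I will record one positive focus on a negative background, and expect blinded histology of that focus to show severe dysplasia.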